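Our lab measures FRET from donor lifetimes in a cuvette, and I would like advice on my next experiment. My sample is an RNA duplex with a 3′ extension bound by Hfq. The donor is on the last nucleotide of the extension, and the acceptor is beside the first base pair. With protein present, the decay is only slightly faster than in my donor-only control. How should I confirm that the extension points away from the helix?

Vary the acceptor's location before collecting more photons. Weak quenching is also what you would see if the end folded onto a patch of helix distant from that dye. Keep your donor, and add samples with acceptors approximately four and eight pairs deeper. Measure each free and bound, and calculate E = 1 − τDA/τD from lifetimes with and without acceptor. Look for a short-lived component emerging at either new site, because an average can conceal a looped minority. The best site in RNA must be found by trial, and dye environment makes distances approximate.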